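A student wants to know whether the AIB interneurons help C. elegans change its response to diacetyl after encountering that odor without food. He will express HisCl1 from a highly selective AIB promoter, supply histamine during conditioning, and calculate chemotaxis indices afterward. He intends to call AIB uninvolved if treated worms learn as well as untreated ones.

**1. The usual test relies on one selective line. Why can that give the wrong answer?**

A neuron can contribute even when such a line learns normally. This happens with AIA in aversive butanone learning: restricted HisCl1 lines learn on histamine, the wider gcy-28d line barely does, and removing its channel from AIA restores learning. Whether a wider driver helps with AIB and diacetyl is unknown, so he needs to test one.

**2. What should he add before dismissing AIB?**

He should verify silencing, for example by recording AIB activity with and without histamine, and try higher expression if the response is slight. He should also assay a broader line with mapped expression that includes AIB. Both lines must learn without histamine and approach diacetyl normally after histamine alone.

**3. How should he act on the comparison?**

A controlled defect in the selective line implicates AIB directly. If both lines learn despite verified silencing, he should turn to other candidates. If only the broader line fails, he should knock down its HisCl1 in AIB, check that the knockdown stays there, and credit AIB with a role if learning recovers.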